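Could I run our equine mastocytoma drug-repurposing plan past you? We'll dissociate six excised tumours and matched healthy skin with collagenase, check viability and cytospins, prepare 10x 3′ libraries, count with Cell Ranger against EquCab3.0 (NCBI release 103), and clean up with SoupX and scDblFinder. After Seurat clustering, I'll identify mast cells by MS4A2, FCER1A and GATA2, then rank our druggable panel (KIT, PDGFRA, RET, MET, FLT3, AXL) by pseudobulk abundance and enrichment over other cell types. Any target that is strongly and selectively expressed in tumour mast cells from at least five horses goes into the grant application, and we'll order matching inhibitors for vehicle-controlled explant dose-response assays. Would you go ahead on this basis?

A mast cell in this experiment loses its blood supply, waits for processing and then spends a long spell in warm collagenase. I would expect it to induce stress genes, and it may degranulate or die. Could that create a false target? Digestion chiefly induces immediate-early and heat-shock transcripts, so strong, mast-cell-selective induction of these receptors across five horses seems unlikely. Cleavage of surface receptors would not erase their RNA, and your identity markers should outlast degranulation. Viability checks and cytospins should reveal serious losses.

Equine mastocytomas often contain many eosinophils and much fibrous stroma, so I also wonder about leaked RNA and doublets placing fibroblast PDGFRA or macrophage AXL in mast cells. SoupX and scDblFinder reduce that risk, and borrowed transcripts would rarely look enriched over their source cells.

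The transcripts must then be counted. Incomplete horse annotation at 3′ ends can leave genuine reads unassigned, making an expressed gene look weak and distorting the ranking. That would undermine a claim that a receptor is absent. Your decision rests on strong positives, so could the annotation create one of those too? Cell Ranger reports whatever name a gene model carries, and horse names are largely assigned automatically. If an abundant mast cell transcript, such as a granule protease, carried a kinase's symbol, it would look strong and selective in every horse. Cleanup would retain it because the RNA really belongs to those cells. Even the explants could mislead, since many kinase inhibitors also hit KIT.

I cannot tell from the plan whether a label is wrong, but checking is quick. I would go ahead only after extracting the proteins encoded by all six features in your reference and searching them against human proteins. Each should best match its namesake, with a kinase domain and roughly a thousand residues. Look hardest at unexpected mast cell hits such as RET, and keep any mismatch out of the grant and the inhibitor order.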